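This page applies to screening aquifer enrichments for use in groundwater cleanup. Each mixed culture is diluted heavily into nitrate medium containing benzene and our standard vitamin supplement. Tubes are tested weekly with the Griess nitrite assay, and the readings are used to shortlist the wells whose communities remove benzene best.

1. Score early, steadily rising nitrite as nitrate reduction, with benzene probably untouched. Non-degraders can grow first, so converting nitrite to benzene could favor the wrong wells.
2. Run benzene-free and vitamin-free tubes. Vitamins are the suspected early donors, but this needs checking for each community.
3. Measure nitrate too, and keep cultures whose nitrite slows relative to nitrate loss. They may just be starting on benzene.
4. Rank wells by benzene loss measured by gas chromatography against uninoculated tubes, because even strong nitrite production can occur without removal.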